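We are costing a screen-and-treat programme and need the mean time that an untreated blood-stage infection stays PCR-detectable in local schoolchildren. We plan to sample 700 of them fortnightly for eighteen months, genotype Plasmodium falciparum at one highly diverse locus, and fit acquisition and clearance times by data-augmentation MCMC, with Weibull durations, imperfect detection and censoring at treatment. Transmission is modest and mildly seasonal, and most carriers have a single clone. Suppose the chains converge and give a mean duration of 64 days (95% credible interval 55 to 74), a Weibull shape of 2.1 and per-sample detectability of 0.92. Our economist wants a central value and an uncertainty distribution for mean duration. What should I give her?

With fortnightly visits, a 64-day infection spans four or five samples, and eighteen months is long enough to see most infections both begin and end. Your estimate should therefore rest mainly on observed episodes, with little extrapolation.

Missed detections could chop long infections into short ones, but at 0.92 detectability, two consecutive misses should occur less than 1% of the time if they are independent, and your model already allows for gaps. Reinfection with the same allele could join separate episodes, but modest transmission and a highly diverse locus should make that rare. Competition between clones in the PCR matters little when most carriers have only one.

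Very brief infections can fall between visits, although your fitted Weibull puts only about 3% below a fortnight. Mild seasonality should mostly affect when infections start. Censoring at treatment could mislead if treated infections would have lasted unusually long or short times, but nothing you describe suggests that treatment is common enough to dominate.

The assumption I would take most seriously is that detectability stays constant as an infection ages. Old infections could sink below the PCR threshold and resurface, and the model might call them new. That is only a possibility, and it does not justify inflating the mean or widening the interval by an arbitrary amount. Your economist also needs uncertainty in the mean, so the Weibull itself, which describes variation between infections, would be the wrong distribution.

Give her 64 days and the posterior draws of the mean duration. In a spreadsheet, these are well approximated by a lognormal with a log-scale mean of 4.16 and standard deviation of 0.076, which reproduces roughly 55 to 74 days. Before sending it, check that alleles do not return in the same child after long gaps more often than the fitted model predicts. I am fairly confident that the estimate will hold for these schoolchildren.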